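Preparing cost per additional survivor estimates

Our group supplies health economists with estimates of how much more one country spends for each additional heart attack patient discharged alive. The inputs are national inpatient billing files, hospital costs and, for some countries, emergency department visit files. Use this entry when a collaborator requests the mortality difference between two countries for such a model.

1. Establish how each country bills deaths shortly after arrival. A country that treats them as outpatient visits loses them from its inpatient file and appears to produce extra survivors, even under identical case definitions.
2. Tabulate deaths by day of stay. Roughly a quarter can fall on the arrival day, so a much smaller share suggests omissions.
3. Calculate D/N, in-hospital deaths within 30 days over inpatient cases, as the conventional reference.
4. Where deaths are omitted and emergency files exist, calculate (D + E)/(N + E). E counts deaths without admission with infarction listed first. Leave out onward transfers, who should appear elsewhere, and people released alive, who probably had no infarction.
5. If those files are unavailable, remove all same-day stays from deaths and cases in both countries, so that both populations start alike. Flag that this understates absolute mortality.
6. Standardize by age and sex with fixed transfer rules, and supply conventional and aligned differences. The model divides by this difference, so small shifts can change its answer greatly. Neither version shows that spending caused survival.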